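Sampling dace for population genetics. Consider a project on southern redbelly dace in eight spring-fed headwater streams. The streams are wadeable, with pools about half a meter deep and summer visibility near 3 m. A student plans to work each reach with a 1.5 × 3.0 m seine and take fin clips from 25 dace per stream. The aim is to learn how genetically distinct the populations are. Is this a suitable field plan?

The customary tool is a small seine, and its flaw is that it often misses fish that are present. In mostly clear, spring-influenced wadeable streams, snorkeling typically detects open-water minnows such as these dace two to three times as often. That matters when the product is a distribution map, because an empty net can turn an occupied site into an apparent absence. For such a map, one would snorkel wherever horizontal visibility exceeds 1 m.

This project, however, needs fin clips. Every sample must come from a fish in the hand, and a sighting supplies no tissue, however good the view. The analysis also compares the genotypes of captured fish and draws no conclusion from empty hauls. A missed school costs the student time without putting a false absence into the results.

The plan is therefore suitable. The student should seine each reach, confirm the identity of each dace, take the clip, and hold sampled fish in aerated stream water so that none is clipped twice. Hauling should continue toward the target of 25 per stream.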